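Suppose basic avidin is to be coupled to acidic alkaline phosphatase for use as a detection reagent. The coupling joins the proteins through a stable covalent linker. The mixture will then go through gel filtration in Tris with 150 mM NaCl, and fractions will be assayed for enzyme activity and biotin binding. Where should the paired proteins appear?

The covalent linker settles the choice of buffer. Proteins travel together through a column as long as something holds them together. When that is charge attraction alone, ions weaken it, and a complex can need almost salt-free buffer to survive. Here salt cannot break the connection, whatever the charges contribute.

Elution therefore follows size, with the conjugate ahead of its free components. Removing salt would only risk losing basic avidin to the resin. Keep 150 mM NaCl, and pool the early, included fractions that show both enzyme activity and biotin binding.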